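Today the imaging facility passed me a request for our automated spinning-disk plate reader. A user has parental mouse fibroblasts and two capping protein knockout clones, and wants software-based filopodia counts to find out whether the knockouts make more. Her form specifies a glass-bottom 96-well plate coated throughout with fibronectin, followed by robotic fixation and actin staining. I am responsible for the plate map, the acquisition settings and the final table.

Running the form as written could give her a very precise false negative. Fibronectin can push these knockouts toward stress fibers and big focal adhesions with no surplus of filopodia, and adding identical wells will not fix that. The suggested cause, increased membrane tension, remains unproven. What matters most is putting weak adhesion on my plate map.

First, I will leave a third of the wells bare. Another third will get 0.01% poly-L-lysine for 30 minutes and water rinses, and the rest will get 20 µg/mL fibronectin for an hour. Each block needs sparse wells of both clones and the parent, whose shape also changes with coating. One batch of medium will keep serum equal, since matrix from serum and cells can make bare wells sticky.

Next comes timing. I will try 3, 6 and 18 hours and take the first point at which all lines are attached and the parent has finished spreading. Neither those times nor the poly-L-lysine recipe is validated, so I must inspect the pilot wells.

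The robot could wash away the very cells I need. I will pipette gently by hand, fixing in prewarmed 4% paraformaldehyde for 20 minutes, then stain with phalloidin and for vinculin. A single plane would miss lifted filopodia, so I will collect and project stacks. I will set exposure on the knockouts, whose extra actin could saturate the camera.

The software should return counts per cell and edge-to-tip lengths. I will subtract parental values from each clone's values within a coating, then compare those differences between coatings, without assuming how large they will be.

Finally, I will flag smooth-edged cells with dense fibers and enlarged adhesions as possibly masked. Because the software could count retraction fibers, I will film spare bare and poly-L-lysine wells to confirm outward growth. Every row of her table will name its coating.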